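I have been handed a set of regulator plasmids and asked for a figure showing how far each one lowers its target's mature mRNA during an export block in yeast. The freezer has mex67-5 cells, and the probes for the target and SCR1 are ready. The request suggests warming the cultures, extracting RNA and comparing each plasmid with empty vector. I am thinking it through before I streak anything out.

A rushed figure could label good repressors inactive. The nuclear exosome may destroy the trapped message in my vector control too, leaving almost nothing to repress. I will therefore use mex67-5 rrp6Δ and pilot the timing, harvesting once old cytoplasmic RNA has mostly cleared but the control's spliced band is still strong. Then I can calculate 1 − construct/vector from normalised signals. Other groups have had mixed results, so I must first see that losing Rrp6 restores my target and that the unmodified regulator lowers it again.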